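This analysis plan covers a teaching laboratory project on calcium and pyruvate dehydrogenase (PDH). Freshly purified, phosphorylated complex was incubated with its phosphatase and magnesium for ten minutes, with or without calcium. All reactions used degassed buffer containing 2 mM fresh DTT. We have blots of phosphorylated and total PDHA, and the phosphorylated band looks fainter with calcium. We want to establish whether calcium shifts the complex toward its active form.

We will divide phosphorylated by total PDHA, compare paired reactions, and interpret a lower ratio as a shift toward active PDH. That interpretation can fail under oxidative stress, when cysteine oxidation on the DLAT subunit can inhibit the complex despite dephosphorylation. Reports of this differ among laboratories, so anyone extending the project to peroxide should check activity directly. Our reactions contain fresh reductant and no added oxidant, which keeps those cysteines reduced. The standard phosphorylation analysis therefore answers our question, and we will proceed with it.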